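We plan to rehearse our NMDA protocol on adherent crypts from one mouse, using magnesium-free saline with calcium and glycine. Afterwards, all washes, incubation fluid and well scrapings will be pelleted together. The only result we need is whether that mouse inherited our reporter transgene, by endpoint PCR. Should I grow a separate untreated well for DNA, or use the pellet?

You are exposing an attached layer to a new solution before sampling it, which can change what remains to be measured. Aerogel implant sections, for example, can wash off slides during staining and seem to have been resorbed. Established crypts can also detach rapidly without magnesium, and in a secretion assay the depleted lysate can inflate percentage release.

Such loss misleads only when the answer depends on how much stays behind. Your crypts may well lift, but floating and attached cells carry the same inherited transgene, and both reach your tube.

Use the pellet, since another well would add nothing. Leave the saline as planned, extract the DNA, and run your usual PCR with its normal positive and negative controls.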